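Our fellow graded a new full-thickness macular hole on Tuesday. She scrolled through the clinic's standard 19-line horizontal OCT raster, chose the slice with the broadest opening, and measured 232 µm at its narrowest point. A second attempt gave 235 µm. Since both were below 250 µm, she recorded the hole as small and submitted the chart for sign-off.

This hole is more likely medium. Its size is the narrowest gap in its widest meridian, which usually runs obliquely or vertically, so both horizontal readings probably share the same shortfall. Acquire about 24 radial sections centered on the hole, select the widest, and measure its waist parallel to the pigment epithelium. Failing that, add 45 to 50 µm, giving about 280 µm, and report the raw value and scan mode with "probably medium." That allowance has limited support and varies considerably between eyes, so a rescan is the better check.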